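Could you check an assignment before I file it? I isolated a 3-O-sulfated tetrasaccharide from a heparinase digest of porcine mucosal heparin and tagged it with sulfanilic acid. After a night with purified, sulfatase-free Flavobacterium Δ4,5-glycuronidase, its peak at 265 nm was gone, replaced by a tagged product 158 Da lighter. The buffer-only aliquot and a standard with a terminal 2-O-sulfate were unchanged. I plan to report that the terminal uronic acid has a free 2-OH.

Go ahead and report the free 2-OH. Glycuronidase misleads when a 3-O-sulfated tetrasaccharide survives it, because these compounds often resist even without a terminal 2-O-sulfate. A surviving peak would need testing with Δ4,5 2-O-sulfatase and an ultraviolet cross-check on untagged material. Your compound was cleaved, however, and a 2-O-sulfate would have prevented that.

You can finish with the data you already have.

1. Overlay the treated and buffer-only traces, and check that the area gained by the product roughly matches the area lost by the parent. The tag stays on the reducing end, so both absorb at 265 nm.
2. Record the 158 Da loss, which fits removal of an unsulfated, unsaturated uronic acid.
3. Include the unchanged standard, which shows that your preparation did not strip a 2-O-sulfate and then cleave the product.

Limit the assignment to the terminal 2-position. Cleavage hints that the neighboring glucosamine is 6-O-sulfated, since the enzyme prefers such substrates, but that position needs its own evidence.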